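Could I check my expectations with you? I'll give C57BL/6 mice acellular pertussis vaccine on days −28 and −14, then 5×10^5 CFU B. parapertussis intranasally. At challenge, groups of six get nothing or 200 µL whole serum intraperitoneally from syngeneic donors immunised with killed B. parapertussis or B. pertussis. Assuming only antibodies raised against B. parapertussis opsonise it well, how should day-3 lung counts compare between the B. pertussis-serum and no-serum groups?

A misleading result would arise if serum changed lung counts through something other than specific antibody, since the untreated group receives neither serum proteins nor an injection. Transferred complement is the obvious candidate. However, C57BL/6 recipients already have their own, and 200 µL is only roughly a fifth of their plasma volume, absorbed gradually. Complement would have to be strongly limiting for this to matter, and the O antigen of B. parapertussis also protects it against complement without effective antibody. An appreciable effect is unlikely, and syngeneic serum should provoke little inflammation.

A second possibility is that cross-reactive antibodies add protection. They would need to opsonise the bacteria substantially, which the stated assumption excludes. Both groups also already carry vaccine-induced antibodies against B. pertussis antigens, so more poorly opsonising antibody should add little.

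Day-3 lung counts should therefore be about the same in the B. pertussis-serum and no-serum groups, with both remaining high and any difference probably within ordinary mouse-to-mouse scatter. A clear reduction is expected only with B. parapertussis serum, and seeing it would confirm that transferred antibody can act by this time point.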